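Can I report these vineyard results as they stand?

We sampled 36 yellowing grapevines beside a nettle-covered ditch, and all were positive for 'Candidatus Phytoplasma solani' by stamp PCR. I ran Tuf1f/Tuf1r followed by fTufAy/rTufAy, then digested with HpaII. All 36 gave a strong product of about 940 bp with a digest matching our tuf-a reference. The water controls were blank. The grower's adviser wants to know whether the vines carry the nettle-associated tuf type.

Report them as tuf-a, using the assay you have already run. Your results give no reason to add primers or enzymes.

Extra work is needed in two circumstances. The first is when stamp-positive samples give weak or absent tuf bands, as can happen in nearly half of infected beet taproots. Those extracts should be rerun with fusAF1/tufBR1 followed by fusAF2/tufBR1, or much of the collection stays untyped. The second is when HpaII gives a tuf-b pattern. That pattern can conceal tuf-d, so it calls for a separate TaiI digest or sequencing.

Every one of your vines gave a strong product with the tuf-a pattern. There is therefore no missing sample to recover and no tuf-b pattern to resolve. HpaII makes exactly the distinction you need.

Finish with the ordinary checks.

1. Match the gel lanes to your sample sheet, so that each vine has a recorded stamp result, tuf band and digest.
2. Confirm that the water controls went through both PCR rounds. Nested PCR is prone to carryover, which is worth excluding whenever all samples look alike.
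3. Check that digestion was complete and that the tuf-a and tuf-b references are clearly distinguishable. If a lane is hard to read, repeat its HpaII digest at 37°C and run it on 8% polyacrylamide beside references amplified with the same primers.
4. Sequence a few randomly chosen products as routine confirmation. If you have stamp sequences, include a representative of each genotype.
5. State that all 36 stamp-positive vines were typed by standard nested PCR and HpaII digestion, and that all were tuf-a.

You can tell the adviser that the sampled vines carry the nettle-associated type. Typing the vines alone does not prove that this particular ditch was the source, so test its nettles and planthoppers if that becomes the next question.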